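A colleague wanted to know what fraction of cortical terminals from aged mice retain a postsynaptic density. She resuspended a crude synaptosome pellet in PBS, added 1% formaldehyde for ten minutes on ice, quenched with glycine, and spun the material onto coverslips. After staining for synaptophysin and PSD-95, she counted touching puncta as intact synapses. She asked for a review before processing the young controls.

Most people would start with this gentle fixation, but formaldehyde clumps suspended synaptosomes even when it is brief, cold and quenched. Unrelated particles can then pass for synapses, and discarding large clumps leaves those pairs behind.

She should repeat the preparation with ethylene glycol bis(succinimidyl succinate), or EGS, whose leftover reactive groups are permanently quenched. Pass the suspension, in ice-cold PBS without Tris, once through a 27-gauge needle. Add EGS from fresh stock in dry DMSO to 2–2.5 mM for 10 minutes, then quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Leave it on polylysine-coated glass for an hour, rinse, permeabilize and stain. The negatively charged particles bind the positive surface without spinning or crosslinking.

Evidence for better dispersion is qualitative, so she should compare particle sizes with an equally dense unfixed sample. Unfixed synaptosomes aggregate too, so she must minimize pelleting and delays. Before counting pairs, she should mix separately dyed aliquots, process them together, and look for two-color particles, which suggest aggregates.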